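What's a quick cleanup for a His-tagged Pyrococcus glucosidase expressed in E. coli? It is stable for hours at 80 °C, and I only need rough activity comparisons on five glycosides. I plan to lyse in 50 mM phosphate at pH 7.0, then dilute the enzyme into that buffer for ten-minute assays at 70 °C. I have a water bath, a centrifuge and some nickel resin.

With any shortcut that keeps whatever remains soluble, ask whether the protein must later face different conditions, where it might aggregate and seem inactive. An archaeal geranylgeranyl reductase shows the risk. Heat-enriched at pH 7.4, it largely precipitates at pH 5.5, by an unsettled mechanism, so it is better purified by affinity without heating.

That failure requires a move into acid, and your enzyme never leaves pH 7.0 phosphate. Whatever stays dissolved through heating has already experienced your assay buffer at your assay temperature. Use the water bath: heat the lysate at 70 °C for about 30 minutes, spin out the host proteins, and assay the supernatant with your normal blank and known substrate.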